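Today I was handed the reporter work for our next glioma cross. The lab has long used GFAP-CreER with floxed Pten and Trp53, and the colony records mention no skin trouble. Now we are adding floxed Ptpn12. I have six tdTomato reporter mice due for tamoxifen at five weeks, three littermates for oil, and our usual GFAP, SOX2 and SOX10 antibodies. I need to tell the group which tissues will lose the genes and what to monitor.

Ptpn12 is the detail that stops me. Lost together with Pten and Trp53, it can turn a little recombination in skin endothelium into angiosarcoma in nearly the whole cohort. Our clean records are no reassurance, since the double deletion would not expose those cells. Nor would my antibodies, and I would probably pass off a thin red cell along a dermal vessel as a Schwann cell.

So I need CD31 on everything, with ERG to confirm endothelial nuclei and PROX1 to sort out lymphatics. Besides the usual organs, I will take scalp, ear, paw and perianal skin, plus mediastinum, and section them even if they look dark.

At the confocal I will pick vessels by CD31 before turning on the red channel. For each site, I will divide double-positive cells by endothelial cells examined and compare with the oil controls. I want about 3,000 cells across mice, because a zero then caps labeling near 3/3,000, or 0.1%, with 95% confidence.

This behavior is known from one mostly FVB line, so ours may differ. If I find labeling, I will co-stain CD31 with Cre and schedule checks for dark skin lesions, which could force euthanasia before gliomas appear.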